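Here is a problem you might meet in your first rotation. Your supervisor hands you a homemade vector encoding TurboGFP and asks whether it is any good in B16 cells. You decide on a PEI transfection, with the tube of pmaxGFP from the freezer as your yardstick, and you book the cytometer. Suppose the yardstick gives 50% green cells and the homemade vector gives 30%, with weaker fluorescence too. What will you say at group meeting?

You can't yet say that the vector is worse. Those plasmids encode different GFPs, and although the two are close relatives, they read differently. Put TurboGFP in place of the kit protein, transfect B16 cells transiently, and both brightness and percent positive fall, with no change of backbone at all.

Why should a percentage depend on the protein? Because you get it by drawing a line above autofluorescence and counting what lies beyond. Faint expressers are missed. The kit GFP probably gives more detected signal per cell and so carries more cells across.

The first step is the one that matters most: clone the identical reporter insert into both backbones. Here, that means putting your TurboGFP insert into the kit backbone.

Second, grow cells in six-well dishes to 50 to 80% confluence. You need wells for the two matched constructs, original pmaxGFP and a nonfluorescent plasmid.

Third, for each well, mix 2 μg DNA with 2 to 5 μg PEI in 250 μl serum-free DMEM, keeping the PEI dose the same throughout. Wait 15 minutes at room temperature. Take off the culture medium, drip on the complexes, and add 2 ml complete medium.

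Fourth, at 48 hours, gate on intact cells and draw your line using the nonfluorescent sample. Write down percent positive and the mean intensity of positives.

Fifth, look at the histograms. Where green cells run into the negatives, the percentage is sensitive to brightness.

Now compare the matched pair. A vector that trailed the kit plasmid can turn out about equal. A gap that survives deserves investigation, starting with the promoter and intron, since CMV with a chimeric intron gives roughly double the readings of a human EF1A vector. So at group meeting, propose that one cloning step, and judge the homemade vector against the kit backbone carrying TurboGFP.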